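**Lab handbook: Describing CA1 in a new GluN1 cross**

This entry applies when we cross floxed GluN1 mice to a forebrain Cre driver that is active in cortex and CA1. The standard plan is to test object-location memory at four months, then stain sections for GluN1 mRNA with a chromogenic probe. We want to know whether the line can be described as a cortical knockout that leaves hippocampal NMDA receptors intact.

1. **Record from individual CA1 neurons before calling the region intact.** Almost normal staining and normal memory can coexist with undetectable spontaneous NMDA currents in about half the pyramidal cells. This is established for adult CA1 in one line with one probe, so each new cross needs its own estimate. Recording is our recommended check, although it has not been benchmarked against a separate single-cell test of deletion.

2. **Use several mutants and floxed littermates at four months.** Matching the age keeps any later loss from confusing the comparison. Sample every relevant layer, since layers can differ, and stay blind to genotype to avoid biased scoring.

3. **Hold cells at −77 mV in magnesium-free solution.** Include 15 µM glycine, 12.5 µM gabazine, 1 µM CGP55845 and 100 µM ZD7288. These conditions let NMDA receptors conduct while suppressing GABA responses and HCN currents.

4. **Add 20 µM NBQX once spontaneous events are clear.** This removes AMPA currents. Score a cell negative if all events disappear, and positive if slow events persist and are abolished by 50 µM D-AP5. Cells silent from the start cannot be scored.

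5. **Inspect the controls.** If many score negative, spontaneous events are an unreliable guide, so use evoked currents instead.

6. **Stimulate inputs to negative cells and controls.** Do this with and without NBQX, before adding D-AP5, because small spontaneous currents could go unnoticed. An AMPA response without the controls' NMDA response supports real loss. A clear NMDA response shows that receptors were overlooked.

7. **Base the description on the counts.** If nearly all cells are positive, state an upper limit on the negative fraction and note that current size may still be reduced. If controls are positive and many mutant cells are negative, report that fraction with its confidence interval and do not describe CA1 as intact.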